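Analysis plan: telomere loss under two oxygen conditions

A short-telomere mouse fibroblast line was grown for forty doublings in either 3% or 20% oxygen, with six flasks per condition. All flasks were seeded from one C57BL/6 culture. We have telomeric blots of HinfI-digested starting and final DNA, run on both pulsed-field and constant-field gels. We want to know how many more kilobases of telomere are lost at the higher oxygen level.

We will analyze mean terminal restriction fragment lengths directly. Mouse HinfI fragments include roughly 10 kb of subtelomeric DNA, which must be removed when the aim is an absolute repeat length or a comparison with human cells. Here every flask descends from one culture, and the outcome is a difference in kilobases. The same subtelomeric length enters both sides of each subtraction and cancels, so no calibration is needed.

For each lane, we will calculate M = ΣOD/Σ(OD/L), where OD is the background-subtracted intensity at fragment length L. Each flask's loss will be its starting M minus its final M, taken from the same gel. We will use the constant-field blots to check for fragments below about 5 kb that the pulsed-field runs may have missed.

The primary result will be mean loss at 20% oxygen minus mean loss at 3%, with a 95% Welch confidence interval and the flask as the unit of replication. Tables will label lane means as fragment lengths and give all losses in kilobases.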